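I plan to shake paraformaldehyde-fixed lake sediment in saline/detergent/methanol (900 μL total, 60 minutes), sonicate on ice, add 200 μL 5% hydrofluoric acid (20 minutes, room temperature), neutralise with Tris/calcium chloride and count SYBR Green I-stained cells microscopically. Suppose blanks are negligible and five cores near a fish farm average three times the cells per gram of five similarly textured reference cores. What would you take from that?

Your cells start out attached to grains and organic matter, with their contents stabilised by fixation. Shaking and sonication release most into suspension, while some stay in clumps and a few break. Farm sediment may be richer in organic matter and release cells differently, but to create your result from equal populations, recovery would have to be three times higher there, say 75% against 25%. That is unlikely with similar textures and identical handling, and sticky organic aggregates would more probably lower the farm counts.

Next comes the acid, which could in principle damage cells or weaken DNA staining. However, 200 μL of 5% in a total of 1.1 mL is only about 0.9% hydrofluoric acid. Twenty minutes at that strength is an established treatment for fixed sediment cells, helping to free them and suppressing mineral fluorescence that could be mistaken for cells. Any modest loss should affect both sites similarly and largely cancel in the ratio.

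Tris then restores a pH suitable for SYBR Green, and calcium captures fluoride as calcium fluoride. That precipitate could carry cells down or obscure them on the filter, so mix before subsampling and keep filters lightly loaded. Both sets receive the same reagents, so this is also a poor explanation for a threefold difference. Your negligible blanks show that the reagents contribute neither cells nor convincing lookalikes to the final count.

I would take the result at face value: sediment near the farm holds about three times as many microbial cells per gram as the reference sediment, using the same mass basis, preferably dry weight. Absolute counts may be somewhat low and include both living and intact dead cells. Enrichment by feed and faeces is a plausible explanation, although the counts alone do not establish the cause.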